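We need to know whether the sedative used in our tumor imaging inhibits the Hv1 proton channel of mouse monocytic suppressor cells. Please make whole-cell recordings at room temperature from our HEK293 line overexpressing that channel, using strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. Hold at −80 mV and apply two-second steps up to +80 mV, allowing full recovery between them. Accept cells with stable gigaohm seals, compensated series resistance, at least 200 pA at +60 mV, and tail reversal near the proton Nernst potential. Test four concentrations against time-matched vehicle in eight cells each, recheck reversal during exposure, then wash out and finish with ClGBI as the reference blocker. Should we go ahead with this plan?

The false positive I would worry about most is a change in the proton gradient. Many sedatives are weak bases that cross the membrane uncharged and take up protons inside, which would shift Hv1 activation and reduce current without any binding to the channel. Large currents during two-second steps can similarly deplete internal protons. However, strong buffering and full recovery limit both effects, and either should move the reversal potential away from its expected value near −70 mV. Since reversal is rechecked during exposure, I think a substantial artifact would be caught.

Rundown or gradual gating drift could also resemble inhibition, but time-matched vehicle and washout address that. A lipophilic drug might wash out slowly, so incomplete recovery alone would not discredit a concentration-dependent effect. Leak and endogenous currents seem unlikely to dominate given the impermeant ions, stable seals, current threshold and final ClGBI block. Holding at −80 mV should keep the channels closed, while the series of steps should reveal a gating shift that a single strong depolarization might miss.

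What remains is the reach of the answer. HEK293 cells at room temperature do not reproduce the phosphorylation state or receptor signaling of suppressor cells in a tumor, and whole-cell dialysis could remove an indirect effect. A negative result would therefore argue against direct inhibition at the tested concentrations, while leaving effects through metabolites or signaling open. That is a reasonable scope for this experiment, and the expression line gives a cleaner test of the channel itself than primary cells would.

Yes, I would go ahead as written. A concentration-dependent loss of current beyond vehicle, with reversal unchanged, would be good evidence that the sedative inhibits this channel, and its relevance to imaging would depend on how the effective concentration compares with free drug levels in the mice.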